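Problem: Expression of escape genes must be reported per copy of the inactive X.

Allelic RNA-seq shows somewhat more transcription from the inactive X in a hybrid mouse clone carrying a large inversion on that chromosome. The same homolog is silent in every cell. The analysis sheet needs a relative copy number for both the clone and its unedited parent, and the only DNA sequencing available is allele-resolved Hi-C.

Hi-C reads arise when nearby DNA fragments are ligated, so their numbers reflect contact recovery as well as abundance. Pairs within a chromosome overcount the inactive X, sometimes more after structural editing. Total counts, even scaled to the parent, could therefore make you divide away a real expression increase.

Take your copy number from interchromosomal pairs alone, excluding X–X pairs and assigning each end by its own variants. Divide the inactive/active X count ratio by the matching parental-allele ratio pooled over balanced autosomes. Evidence for this approach is limited, so check genomic DNA before rescaling expression.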